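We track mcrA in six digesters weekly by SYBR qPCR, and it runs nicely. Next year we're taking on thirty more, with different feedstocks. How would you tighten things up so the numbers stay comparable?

Keep the assay you have, and put the effort into extraction, calibration and a brief validation of each new feedstock. Differences in recovery and inhibition are the main threats to comparability.

1. Standardise sampling. Use the same flushed port and point in the feeding cycle, homogenise, and freeze aliquots promptly. Extract a weighed amount, around 0.2 g, with one kit and fixed bead beating settings.

2. Make a reference sludge. Freeze at least a year's worth of aliquots at minus 80 °C and extract one with every batch. Chart the results, investigating beyond two standard deviations and repeating beyond three.

3. Prepare one large lot of linear standard, quantified by fluorometry or digital PCR, in single use aliquots. Run six dilutions, blanks and a calibrator DNA on every plate. Hold efficiency within about five percentage points of your usual value and triplicates within 0.5 cycles.

4. Test each digester for inhibition at tenfold and hundredfold dilutions, which should be about 3.3 cycles apart. Spike foreign cells in before extraction to compare recovery, especially with manure or fatty wastes.

5. Sequence the mcrA product once per feedstock to confirm what you are counting, and again if the melt curve changes. Use amplicon sequencing, since a matching Sanger read can hide unrelated products that add to the SYBR count. A 16S profile alongside it will help reveal methanogens your primers miss.

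6. Report copies per gram of wet sludge and per gram of volatile solids. Undigested fibre counts as volatile solids, so each digester's own trend, read alongside methane output, will be more informative than a ranking.

Thirty-six samples in triplicate take 108 wells before controls, so plan on two plates with feedstocks mixed across them, or move to 384 wells. Digital PCR is worth considering if inhibition persists or several labs will share the work.

Before the expansion, run your current six under the old and new procedures for a month so that your historical data stay usable. Overlap new reagent lots on a few samples too.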